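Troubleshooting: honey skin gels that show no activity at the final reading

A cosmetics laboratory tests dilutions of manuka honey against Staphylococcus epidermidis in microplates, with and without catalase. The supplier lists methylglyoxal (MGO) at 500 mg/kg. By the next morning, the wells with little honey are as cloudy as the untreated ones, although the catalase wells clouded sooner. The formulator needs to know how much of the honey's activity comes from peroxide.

Dilute manuka mainly lengthens lag phase, so final turbidity hides its effect. Compare delays instead, but do not credit all the time catalase saves to peroxide. Catalase can also weaken inhibition by MGO alone, which catalase-only and peroxide-spike controls cannot reveal.

Prepare artificial honey containing 500 mg/kg MGO and dilute it exactly like the sample. Run both with and without catalase, alongside untreated, catalase-only and sugar-only wells. Record growth for 24 hours and find when each well reaches 10% of the untreated maximum blank-corrected OD. Subtract the time for broth with the same catalase treatment to obtain the delay, D. Exclude wells that never cross, reporting them as over 24 hours.

At each concentration, calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase). The peroxide share lies roughly between (P − R)/D(honey) and P/D(honey). Unless P exceeds R beyond replicate error, no peroxide contribution has been shown. This adjustment is unvalidated, so check it by measuring peroxide production in the diluted honey.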